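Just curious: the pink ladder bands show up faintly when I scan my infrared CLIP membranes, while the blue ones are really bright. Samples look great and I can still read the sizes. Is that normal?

Yes, that's completely normal. The blue dyes on prestained markers absorb red light and fluoresce well in the 700 nm channel. Pink dyes absorb mainly green light, so the scanner's lasers barely excite them. The difference in brightness comes from the dyes and says nothing bad about your transfer or samples.

Since you can read the sizes, carry on as you are. The faint bands even make handy landmarks for lining up the scan with the membrane when you cut.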